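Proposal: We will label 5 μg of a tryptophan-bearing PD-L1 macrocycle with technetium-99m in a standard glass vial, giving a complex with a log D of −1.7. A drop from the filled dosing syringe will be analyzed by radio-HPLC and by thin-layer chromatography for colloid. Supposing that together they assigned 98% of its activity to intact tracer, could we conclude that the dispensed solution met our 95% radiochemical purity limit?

Review: A minute amount of peptide meets a comparatively large surface here, so cumulative weak binding could pull much of it from solution. Cotton used to sample fish mucus lowers protein readings, probably in that way. Untreated glass can similarly retain over four fifths of a tracer like yours, hydrophilic though it is, without the chromatogram revealing the loss.

That would undermine a claim about how much activity you recover. Your claim concerns the proportion of dispensed activity that is intact tracer, and you sample after the liquid has left the vial. Anything on the glass is absent from both the test drop and the dose. The conclusion would stand, so run the analysis as written and record 98% as a pass.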